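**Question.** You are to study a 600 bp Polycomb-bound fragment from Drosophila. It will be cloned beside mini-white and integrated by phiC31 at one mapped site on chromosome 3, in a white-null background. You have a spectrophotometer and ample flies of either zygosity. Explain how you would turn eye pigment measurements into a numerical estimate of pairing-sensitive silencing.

**Model answer.** Pigment from the native white gene might seem a problem, but the null background removes it. The harder matter is that silencing is a departure from an expected value, and the plan does not say where that expectation comes from. If it is simply declared, everything that it leaves out will be counted as part of the effect, or against it.

Feeding research offers an example. Scoring a rat's satiety as waiting time per gram assumes that the wait is proportional to the last meal, so food remaining from earlier meals inflates the score for small ones.

The tempting proportion here is that two copies make twice the pigment. Imagine that test flies rise from 10 units to 20, while unsilenced flies would rise from 15 to 90. Assuming proportionality gives no pairing-sensitive silencing, although the rise has been cut threefold.

Mini-white without any fragment does rise far more than twofold at some landing sites. Pigment alone cannot tell us whether pairing activates it or the readout is nonlinear. I would therefore integrate an otherwise identical empty reporter at the same site, and make replicate extracts of 30 to 50 heads from all four genotypes, matched for age and sex. My score would be (test heterozygote/test homozygote)/(control heterozygote/control homozygote), here (10/20)/(15/90) = 3. I would report it with all four values and their combined uncertainty.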